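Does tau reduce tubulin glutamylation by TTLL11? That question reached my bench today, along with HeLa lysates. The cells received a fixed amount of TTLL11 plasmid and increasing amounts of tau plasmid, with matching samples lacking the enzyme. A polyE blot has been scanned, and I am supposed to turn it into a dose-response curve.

These bands arise when the enzyme adds glutamate chains to proteins and polyE binds those chains, whichever protein carries them. In HEK293T, the products include an unidentified species between α- and β-tubulin that remains modified when TTLL11 binds microtubules poorly. If tau hinders access to microtubules, that species might stay bright while tubulin fades. My curve would then level off too high, even after subtracting the enzyme-free samples.

That pattern comes from qualitative overexpression blots in another line, so I must establish it in HeLa. I'll add the binding mutant I594W and see whether an intermediate band outlasts the tubulin signal.

I'll rerun unsaturated loads on a gel that separates the tubulins, then overlay polyE with α and β antibody staining. Position below α isn't enough to call something β. Anything between them gets measured separately.

Provided β responds to TTLL11 here, I'll divide its polyE signal by total tubulin, subtract the matching enzyme-free ratio and plot each dose relative to the corrected no-tau value. I must also check that tau hasn't lowered TTLL11 expression.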